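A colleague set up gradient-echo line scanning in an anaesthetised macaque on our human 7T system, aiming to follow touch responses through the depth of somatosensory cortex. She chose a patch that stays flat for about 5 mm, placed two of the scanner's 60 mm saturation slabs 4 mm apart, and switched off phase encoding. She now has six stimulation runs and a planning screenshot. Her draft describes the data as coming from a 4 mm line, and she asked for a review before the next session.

Setting the slab gap to the desired width is customary, but it can leave a line several times too wide. A slab's transition width scales roughly as thickness divided by time-bandwidth product, so signal survives well inside its drawn edge. Without phase encoding, that signal mixes into the depth profile.

She should image the line with phase encoding and functional timing, including an unsaturated reference. For gap G, the slab centres belong at ±(60 + G)/2 mm. Starting at +5 mm, she should reduce G, averaging about ten cross-line profiles each time to measure full width at half maximum, centre signal and leakage. Some systems need overlap and others do not, so she should enter negative gaps only while enough centre signal remains.

Standard slabs realistically give 6–9 mm in humans, and forcing 4 mm sacrifices much of the line's signal. If her images agree, this patch calls for programmed pulses: two thin, sharp inner bands plus two thick outer ones. Meanwhile, her draft should report the width measured at her original settings.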